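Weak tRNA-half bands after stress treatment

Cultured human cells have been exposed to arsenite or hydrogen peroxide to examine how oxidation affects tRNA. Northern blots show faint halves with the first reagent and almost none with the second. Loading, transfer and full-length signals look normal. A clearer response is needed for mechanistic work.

Switch to 100 µM menadione for 2 hours, with and without 5 mM N-acetylcysteine, alongside vehicle and antioxidant-only controls. Strong accumulation takes both RNase release from RNH1 and oxidative inhibition of RTCB ligase. Arsenite provides the release, peroxide the inhibition, and menadione both. N-acetylcysteine should erase the menadione response, whereas arsenite cleavage persists and cannot safely be attributed to oxidation. These conditions apply to U2OS cells and reports vary, so confirm induction and rescue in your line, including rescue with a non-thiol antioxidant because N-acetylcysteine can react with menadione.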